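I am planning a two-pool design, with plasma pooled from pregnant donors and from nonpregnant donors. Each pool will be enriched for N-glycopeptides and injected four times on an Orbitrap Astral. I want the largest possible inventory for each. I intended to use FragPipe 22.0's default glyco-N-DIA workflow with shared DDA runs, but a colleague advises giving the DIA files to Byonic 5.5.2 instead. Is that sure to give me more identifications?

With your original plan, nearly half of the glycopeptides identified by DDA would be lost as the library was built. They would be missing from both inventories, however good their DIA signals were.

So yes, follow the advice. For enriched pooled plasma on this instrument, with these versions, a direct search of narrow-window DIA gives about twice as many unique matches per run. Having two pools does not alter how each run is searched. The gain is in reported identifications, and some of it may come from a smaller database and different error control.

1. Acquire each pool's four runs from m/z 955 to 1655 in 3 Th windows, at a normalized collision energy of 30%.
2. Load the files directly into Byonic, with a plasma protein database and the same N-glycan list for both pools.
3. Set it to calculate as many as two precursors per scan from MS1. This matters because the center of a window is not the mass of the ion being fragmented.
4. Use a precursor tolerance of 10 ppm and a fragment tolerance of 20 ppm.
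5. Hold each run to a 1% peptide false discovery rate, and accept glycopeptides found in two or more of a pool's four runs.
6. For any glycoform you intend to discuss, inspect the monoisotopic assignment and the peptide-containing Y ions, because that error rate does not cover the glycan.

Avoid substituting DIA-Umpire followed by MSFragger, which returns about a quarter as many matches. Hands-on experience is that passing DIA to MSFragger as DDA returns next to nothing.

Byonic overlooks roughly 40% of what the library search finds, so absence from one list does not show a pregnancy effect. Its proven advantage also stops at identification. Make both inventories with Byonic, and compare amounts with the library for the abundant targets it matches.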